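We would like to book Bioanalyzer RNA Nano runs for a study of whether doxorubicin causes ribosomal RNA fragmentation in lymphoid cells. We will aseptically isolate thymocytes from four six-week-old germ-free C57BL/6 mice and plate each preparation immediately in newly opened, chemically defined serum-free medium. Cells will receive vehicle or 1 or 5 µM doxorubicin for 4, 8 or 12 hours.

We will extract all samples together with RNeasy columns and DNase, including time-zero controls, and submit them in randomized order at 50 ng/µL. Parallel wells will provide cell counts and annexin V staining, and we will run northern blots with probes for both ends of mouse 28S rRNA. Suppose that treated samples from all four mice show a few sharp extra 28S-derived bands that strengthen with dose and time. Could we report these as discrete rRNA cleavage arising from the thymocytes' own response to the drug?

Thymocytes carry very little RNA, perhaps a picogram each or less, so I first wondered whether you could reach 50 ng/µL. A 30 µL eluate needs 1.5 µg, or a few million cells. A young thymus should give around a hundred million, enough for all ten conditions with material for northerns and staining. You should be able to keep the four mice as separate replicates.

Extra peaks on a Bioanalyzer can be bacterial or mycoplasma rRNA, which could become more prominent as the mouse cells die. But germ-free donors, aseptic isolation and fresh medium leave no credible source, and a stray organism would be very unlikely to rival millions of thymocytes within twelve hours in all four preparations. Your northerns would also identify the bands as mouse 28S, independently of any effect of residual doxorubicin on the chip's fluorescence.

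Could the cutting happen during handling? There is no serum to supply RNase, and the guanidinium lysis buffer inactivates cellular nucleases almost immediately. Accidental degradation tends to give smears, and with extraction done together and loading randomized, I see no reason for it to produce the same sharp bands in step with dose and time. Macrophages and stromal cells hold more RNA per cell, but they are so scarce in these suspensions that they are an unlikely source of prominent fragments.

The background I do expect is spontaneous apoptosis, which could affect a sizeable minority of thymocytes after twelve hours without serum. Faint versions of the same bands may therefore appear in the vehicle wells. Your time-zero and time-matched vehicle samples measure exactly that, so an increase above vehicle with dose is attributable to the drug. If the cleavage turns out to be part of drug-induced apoptosis, as seems likely, it is still the cells' own response, and the annexin V readings will show how the two relate in time.

So yes, given that result, I would be confident reporting discrete 28S rRNA cleavage arising from the thymocytes' response to doxorubicin. Go ahead and book the runs as planned.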